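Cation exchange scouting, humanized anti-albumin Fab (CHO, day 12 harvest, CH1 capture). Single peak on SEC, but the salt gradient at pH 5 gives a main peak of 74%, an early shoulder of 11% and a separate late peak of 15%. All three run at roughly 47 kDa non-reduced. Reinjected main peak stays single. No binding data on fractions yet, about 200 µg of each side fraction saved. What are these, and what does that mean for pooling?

The shoulder is most likely charge variants of your Fab, but the late peak could be a heavy chain (Fd) homodimer, so I'd pool only the main peak for now. Its clean reinjection argues against a column artefact or rapid interconversion.

The early shoulder is probably acidic variants, most often from deamidation, with glycation also plausible after a 12 day culture. These often bind normally unless the modification is in a CDR.

The late peak needs identifying. Some humanized Fd chains are secreted as disulfide-linked homodimers, which bind CH1 resin and match Fab on SEC and gels, but can differ in charge and are unlikely to bind antigen. This depends on sequence, so a basic variant is also plausible, such as uncyclised N-terminal glutamine or retained C-terminal lysine if your sequence allows either, or else succinimide, oxidation or residual signal peptide. Light chain dimer also runs near 47 kDa and hides on SEC, but CH1 capture should largely remove it.

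The quickest way to distinguish them is intact and reduced LC-MS on all three fractions, using about 10 to 20 µg each. First compare the non-reduced masses with those calculated for Fab and both homodimers, subtracting 2 Da per disulfide. An Fd dimer fraction will also show little or no light chain after reduction. Then, relative to the main peak, look for gains of 17 Da for uncyclised glutamine, 128 for lysine, 16 for oxidation and 162 for glycation, or a loss of 17 or 18 for succinimide. Deamidation adds only 1 Da and aspartate isomerisation adds nothing, so use peptide mapping if the masses look identical.

Alongside that, compare albumin binding by SPR or BLI, using another 10 to 20 µg. Capture each fraction and flow monomeric albumin in BSA-free buffer, comparing both kinetics and Rmax per unit captured, since KD alone can hide inactive material. Include pH 6 as well as 7.4 if the aim is half-life extension, because binding must survive endosomal recycling.

For a research reagent, you can pool any fraction that proves to be correctly assembled and fully active. If the late peak is Fd dimer, exclude it, and next time try up to a fivefold excess of light chain plasmid, or light chain affinity capture, which should remove it. For structural, PK or development work, I'd keep the late peak out and trim the shoulder using a fixed cut point. A shallower salt gradient or a pH gradient should help if that costs too much yield, and an earlier harvest may reduce the acidic species. Meanwhile, freeze the side fractions in small aliquots so they don't change before analysis.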